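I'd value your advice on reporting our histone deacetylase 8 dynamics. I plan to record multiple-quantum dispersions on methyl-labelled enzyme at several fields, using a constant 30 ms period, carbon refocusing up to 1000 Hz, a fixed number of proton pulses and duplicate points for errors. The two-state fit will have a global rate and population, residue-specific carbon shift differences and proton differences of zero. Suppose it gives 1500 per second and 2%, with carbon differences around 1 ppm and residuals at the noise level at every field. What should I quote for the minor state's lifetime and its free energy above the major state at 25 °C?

The assumption most worth examining is that the proton shift differences are zero, since multiple-quantum coherence senses both nuclei. At 800 MHz, for example, a 1 ppm carbon difference is about 1,260 radians per second, comparable to the exchange rate, so several fields can separate population from shift difference. The carbon pulses refocus most of this broadening by 1000 Hz. The fixed proton pulses leave a roughly constant contribution, which the fitted baseline absorbs.

Proton differences can also alter the curves themselves. As rough estimates, 0.05 ppm would reduce the dispersion amplitude by about 10%, and 0.1 ppm by about 30%. Substantially larger values would change the shapes and field dependence differently for each residue, making a global fit at the noise level unlikely. Small values could go unnoticed, but even a 30% population error moves the free energy by only about 0.2 kcal/mol. The approximation is therefore adequate here.

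The fitted rate is the sum of the forward and reverse rate constants. The minor state forms at 0.02 × 1500, or 30 per second, and decays at 0.98 × 1500, or 1470 per second. Its lifetime is the reciprocal of the latter, and its free energy is RT ln(98/2).

The values to quote are a lifetime of about 0.68 ms and a free energy of about 2.3 kcal/mol (9.6 kJ/mol) above the major state at 25 °C, with propagated fit errors and the two-state and zero-proton-difference assumptions stated.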